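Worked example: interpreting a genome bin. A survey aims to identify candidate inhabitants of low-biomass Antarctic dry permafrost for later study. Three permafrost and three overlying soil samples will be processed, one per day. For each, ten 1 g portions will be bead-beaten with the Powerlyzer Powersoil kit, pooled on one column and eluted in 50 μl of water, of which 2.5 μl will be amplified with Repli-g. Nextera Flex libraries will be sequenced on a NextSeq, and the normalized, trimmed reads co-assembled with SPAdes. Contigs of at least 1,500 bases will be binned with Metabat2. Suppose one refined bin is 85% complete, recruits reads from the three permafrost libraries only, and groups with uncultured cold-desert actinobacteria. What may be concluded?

Sequencing responds to any DNA that reached the Repli-g reaction, so it is worth asking whether this bin could come from reagents or handling. With scarce template, contaminants can amplify well enough to assemble, and no blank is described. Absence from the overlying soils helps, since they went through the same workflow, although richer soil DNA could have swamped a reagent background.

If there were no such organism in the permafrost, however, I would expect the bins to resemble familiar water, reagent or skin bacteria, such as Ralstonia, Bradyrhizobium or Cutibacterium. Yours groups with uncultured cold-desert actinobacteria, which are unlikely kit residents. It also appears in three samples processed on separate days, which argues against a single handling accident. The obvious source of cold-desert carryover is the overlying soil, and those libraries lack it. Contamination would therefore require a habitat-appropriate organism to appear repeatedly in just the permafrost samples. That is much less likely than its DNA being there already.

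The readout also cannot distinguish living cells from dormant cells, dead cells or extracellular DNA, all of which persist in cold, dry ground. Recovering most of a genome by a method that favours long templates suggests reasonably intact DNA, but does not show viability. Uneven amplification further means that read depth is a poor measure of abundance, and that a rare population in the overlying soil could be missed. Neither limit matters much for nominating candidates.

You may conclude that the bin is a substantially complete draft genome of an actinobacterium whose DNA is very probably present in this permafrost, and that it is a good candidate inhabitant for later study. Describe it as detected in all three permafrost samples and undetected in the overlying soil. Targeted PCR on unamplified extracts with blanks, followed by cultivation or activity measurements, would be the natural next step.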